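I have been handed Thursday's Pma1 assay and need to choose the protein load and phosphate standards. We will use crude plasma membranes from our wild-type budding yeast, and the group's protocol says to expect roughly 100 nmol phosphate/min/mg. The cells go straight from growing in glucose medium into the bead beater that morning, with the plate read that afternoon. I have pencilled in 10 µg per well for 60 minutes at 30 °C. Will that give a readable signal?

My first question is whether I can plan from the listed activity. That goes wrong when handling has drained the pump's activity before the assay. Starving cells of glucose takes away around four fifths, and storing membranes frozen takes around half, glycerol or not. After both, there may be no measurable Pma1, and whatever vanadate still inhibits can be oligomycin-sensitive background.

Thursday's cells, though, come directly out of glucose, and their membranes are used within hours. They are neither starved nor frozen, so I have no reason to discount the protocol's figure.

The ordinary calculation will do. Phosphate released equals specific activity × mg protein × minutes, so I expect 100 × 0.010 × 60 = 60 nmol from Pma1. That should be easy to read against standards spanning 0–100 nmol.

I will keep 10 µg and 60 minutes, and lay out the routine replicate wells with no inhibitor, 400 µM vanadate or 40 µM oligomycin. As always, I will report vanadate-sensitive activity less oligomycin-sensitive activity. The plan can go ahead as pencilled in.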